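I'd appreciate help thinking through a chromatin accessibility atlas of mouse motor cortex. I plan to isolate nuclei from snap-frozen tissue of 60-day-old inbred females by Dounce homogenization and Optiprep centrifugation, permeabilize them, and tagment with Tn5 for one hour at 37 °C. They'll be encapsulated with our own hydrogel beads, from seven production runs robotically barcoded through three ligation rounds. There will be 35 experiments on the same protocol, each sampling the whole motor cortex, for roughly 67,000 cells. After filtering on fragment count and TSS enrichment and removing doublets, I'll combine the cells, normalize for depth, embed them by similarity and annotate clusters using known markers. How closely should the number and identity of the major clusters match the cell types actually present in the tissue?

Single-cell ATAC was established largely on cultured cells and blood, and it relies on clean nuclei, preserved chromatin and cell types that differ at many sites. Frozen cortex could fall short through myelin, debris and damaged nuclei. However, snap-freezing preserves accessibility well, Optiprep removes most debris, and your filters remove badly damaged nuclei. Douncing also avoids the heavy neuronal losses of whole-cell dissociation. Recovery may shift the proportions, but losing a major cluster would require nearly complete loss of that type, which is unlikely.

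Pooling also assumes consistent reagents, so I'd consider whether seven homemade bead lots and 35 runs could create their own clusters. Beads supply barcoded primers after Tn5 has already determined which sites are sampled. Lot differences should therefore mainly affect yield and barcode quality. To reorganize the atlas, they would have to rival the differences at thousands of sites that separate neurons from glia, or excitatory from inhibitory neurons. That is unlikely with matched animals and one protocol. Since every run samples the whole tissue, a cluster confined to one lot would also be easy to spot. Colour the embedding by lot and run, and drop any component that mainly tracks depth.

Resolution is the remaining limit. A population at 1% contributes about 670 cells, usually enough if it is distinct, whereas one at 0.1% contributes only 67 sparse profiles and may merge with a relative.

I'd expect the major clusters to match the real cell types closely. Roughly 15 to 20 groups is reasonable, depending on clustering resolution. They should include the layer and projection classes of excitatory neurons, the Pvalb, Sst, Vip and Lamp5 interneurons, astrocytes, oligodendrocytes and their precursors, microglia and vascular cells. Fine subtypes and very rare populations will be undercounted, and neighbouring intratelencephalic types may form a continuum.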